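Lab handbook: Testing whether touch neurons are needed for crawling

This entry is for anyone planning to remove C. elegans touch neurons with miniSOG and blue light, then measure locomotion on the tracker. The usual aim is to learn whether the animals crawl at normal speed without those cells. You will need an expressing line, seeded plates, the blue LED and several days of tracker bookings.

The natural first move is to split the carriers into lit and dark groups and read equal speeds as proof that the neurons are unnecessary. However, touch-neuron miniSOG carriers can be poor crawlers in the dark too, so equality could mean that both groups are defective. The case rests on one strain, CZ23281, and results vary from lab to lab. Always test the line you are using.

1. **Rear four groups.** Raise dark carriers, transgene-free siblings, wild type and mec-4 mutants to young adulthood at 20 °C on OP50-seeded NGM. Wild type is essential because siblings share any background defect. Use hermaphrodites, since males remain active without touch sensation.
2. **Record undisturbed worms on food.** Allow 30 minutes of settling in an isolated chamber, then acquire 15 minutes at 20 Hz under red light. Removing food hides much of the slowing caused by touch loss, and red light avoids activating miniSOG.
3. **Verify the assay.** Analyze speed with a term for plate, because platemates share conditions. The mec-4 group must come out slow. Otherwise, fix the setup, since it could miss impaired carriers too.
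4. **Ablate if dark carriers equal both references.** Give carriers and noncarriers 4 minutes of 470 nm light at 1.7 mW/mm², return them to darkness for about 18 hours, and track them alongside unlit siblings. The noncarriers show whether light itself changes speed.
5. **Change tools if dark carriers are slower than either.** Do not trust a null from that line. Start again with another, or use touch-neuron ACR1, which slows crawling in green light but not red and lets you test the cells acutely. Feed L4 larvae 0.1 mM all-trans retinal for 16 hours. Compare 519 nm (0.15 μW/mm²) against 629 nm (0.11 μW/mm²), with no-retinal and no-driver controls to tie the slowing to the channel.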